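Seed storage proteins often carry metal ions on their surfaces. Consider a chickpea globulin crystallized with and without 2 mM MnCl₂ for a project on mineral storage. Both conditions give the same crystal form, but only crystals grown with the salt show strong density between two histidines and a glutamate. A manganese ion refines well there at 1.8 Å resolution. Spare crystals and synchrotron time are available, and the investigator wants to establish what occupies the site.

The site must be measured at the zinc edge as well as the manganese edge. Zinc generally binds histidine and carboxylate ligands more tightly, and it can come from reagents, labware or the protein. It may dominate even a site that fills only with MnCl₂. Refinement can hide such a mixture, and a half-zinc, half-manganese site still gives a roughly threefold jump across the manganese edge.

1. Record X-ray emission spectra at about 12 keV from crystals grown with and without the salt. These list candidate metals without locating them.
2. Scan each candidate's edge, always including zinc. On one crystal, collect low-dose anomalous data at about 6.50 and 6.60 keV for manganese and 9.60 and 9.70 keV for zinc. Bracket any other candidate too, using 7.07 and 7.17 keV for iron.
3. Calculate anomalous difference maps with common phases and resolution.
4. Normalize to well-ordered sulfurs, since heights in σ depend on each dataset's noise: A = f″(S) × site peak / mean sulfur peak.
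5. Fit A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn) for the occupancies q, using these approximate f″ values in electrons.

| Energy (keV) | Mn | Zn | S |
|---|---|---|---|
| 6.50 | 0.5 | 1.0 | 0.8 |
| 6.60 | 3.9 | 1.0 | 0.8 |
| 9.60 | 2.1 | 0.5 | 0.4 |
| 9.70 | 2.1 | 3.9 | 0.4 |

Manganese still scatters at the zinc edge, so identify each element by its jump. Report a mixed site if both edges show jumps, treating occupancies as rough because sulfur peaks are weak and B-factors differ. A single-metal assignment remains provisional until adequate data show no competitor's jump.

How often zinc intrudes is not established. As a check, co-crystallize with 10 µM ZnCl₂ alongside the manganese and see whether the relative zinc signal rises. None of this reveals the zinc's source or which metal binds in the seed.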